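Things that move alike get mistaken for one another, usually in favour of whichever we expected. That links two items in my reading. A palmitate-bearing oligonucleotide runs with albumin when plasma is sorted by size, so albumin seems to be its carrier. But the peak can survive albumin's absence, possibly because scarcer proteins of similar size bind tightly.

The other concerns selecting DNA that cuts itself. Residual salt lets intact guanine-rich strands curl up, probably as quadruplexes, and migrate like the shorter product. The band strengthens over successive rounds without any catalysis. Both readings need a test independent of mobility.

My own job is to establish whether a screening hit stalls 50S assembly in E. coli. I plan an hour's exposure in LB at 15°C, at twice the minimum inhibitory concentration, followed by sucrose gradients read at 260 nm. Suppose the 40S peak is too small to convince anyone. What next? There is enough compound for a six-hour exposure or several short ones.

I would be optimising a signal defined only by how far it travels, and that rewards anything that travels equally far. The precursor is my albumin, the presumed owner of the peak. Extending treatment could resemble adding selection rounds, enriching the wrong material while seeming to make progress. There is a specific reason to fear this: six hours of vancomycin at 15°C can produce a 40S particle, although its target is the cell wall. Support is thin, and lysis remains a guess. Still, a taller late peak could make me overstate an assembly defect or invent one.

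Since that peak can arise without a ribosomal target, I'll spend the compound on short exposures with [14C]-uridine, sampling at about four and fifty-five minutes. Vehicle, erythromycin and vancomycin go beside each, with neither antibiotic presumed clean. For composition, I'll compare immature/total 23S rRNA with matching vehicle fractions and look for DeaD, because missing ribosomal proteins alone could mean degradation. Then I'll remove the drug and chase for three hours with 1000-fold unlabeled uridine, beside a vehicle chase. Label in productive precursors should move into mature particles.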